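Dear colleague,

Since you are new to the bench, here is an inference to resist. Peptide nucleic acid binds DNA tightly, so surely strand displacement on it should match all-DNA speeds. In fact it runs roughly tenfold slower or worse, probably because strong pairs must be broken and warmth loosens the incoming strand's first hold.

What is general here is that a rule of thumb quietly describes the material on which it was worked out. Applied elsewhere, it predicts more resemblance than there is.

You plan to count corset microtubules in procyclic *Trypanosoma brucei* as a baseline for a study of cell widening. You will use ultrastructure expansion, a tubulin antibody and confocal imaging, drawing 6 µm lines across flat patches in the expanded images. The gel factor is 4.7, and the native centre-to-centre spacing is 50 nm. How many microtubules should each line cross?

The tempting calculation gives a 235 nm period and about 26 microtubules. But 4.7 belongs to the gel, just as the familiar rates belong to DNA, and the corset is your unfamiliar material. That tells us only to doubt the number. It is a particular fact about this corset that the count will be lower, so you might wrongly blame patchy staining for the missing microtubules.

Expect about 20. Neighbours lie about 300 nm apart, apparently sixfold expanded, even while cell length and circular axonemes indicate about 4.7-fold. Different structures probably expand according to their composition. The figure rests on limited sampling, so Fourier-transform ten of your own patches and search 190–470 nm. Confirm that removing the dominant band largely erases the stripes, then tune your counter to that band, starting around 240–380 nm.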